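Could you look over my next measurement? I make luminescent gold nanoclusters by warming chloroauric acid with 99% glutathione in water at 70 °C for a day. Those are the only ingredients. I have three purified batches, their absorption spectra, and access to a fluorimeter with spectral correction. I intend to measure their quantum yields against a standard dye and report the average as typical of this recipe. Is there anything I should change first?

Your plan can go ahead. A hidden difference in starting material arises when gold clusters are grown inside bovine serum albumin, which normally carries fatty acids. Defatted grades give a little less light, so people working with them either switch to pure, non-defatted protein or add six equivalents of palmitic acid. Your only ligand is glutathione, a small peptide with no lipid-binding pockets, so there is nothing to restore.

Choose a standard of known yield that absorbs at your excitation wavelength. Prepare several dilutions of it and of each batch, keeping absorbance under about 0.1. Collect corrected spectra without changing the instrument settings, subtract solvent blanks, and plot integrated emission against absorbance.

Multiply the standard's yield by the ratio of your sample's slope to the standard's slope. Then multiply by the squared ratio of the sample solvent's refractive index to that of the standard's solvent. Keep pH, temperature and time since synthesis consistent, and report the mean and standard deviation of the three batches.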